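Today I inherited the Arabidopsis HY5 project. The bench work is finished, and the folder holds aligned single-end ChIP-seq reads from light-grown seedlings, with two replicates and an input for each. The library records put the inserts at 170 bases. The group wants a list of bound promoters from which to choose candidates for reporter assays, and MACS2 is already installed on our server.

Most people would put the input after `-c` and assume that it can only make the list stricter. I can't assume that. Without it, MACS2 judges each site against the surrounding 10 kb of ChIP signal. With it, the local estimate comes from the input, and thin patches could lower the bar enough to send us cloning unbound promoters.

So I'll call each replicate both ways at `-q 0.05`, with the same genome size and excluded regions. I'll set `--nomodel --extsize 170` so that a bad length estimate can't swell the counts. If input multiplies the total, I'll be wary, and a rerun at `-q 0.01` will show how much is marginal.

The deciding test is how the added peaks look apart from the shared ones. I want summits clearly above their flanks, and more G-box motifs than in matched random regions. If they fail, I'll take the no-control calls and delete those sitting on input pileups. If they pass, or input mostly removes artifacts, it stays. The slim evidence behind this worry comes from liver, so either outcome is possible. I'll log all counts and check known targets such as CHS.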